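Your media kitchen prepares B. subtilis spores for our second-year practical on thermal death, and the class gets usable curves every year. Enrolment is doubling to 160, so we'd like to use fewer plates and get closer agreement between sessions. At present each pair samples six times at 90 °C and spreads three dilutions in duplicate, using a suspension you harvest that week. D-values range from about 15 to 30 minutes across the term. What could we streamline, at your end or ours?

The most useful change is at our end: we should make one spore batch for the whole term. Heat resistance varies with sporulation conditions, spore age and washing (lightly washed spores tend to die more slowly), so weekly harvests are the likeliest source of your twofold range. We would pool the harvest, wash it thoroughly by a fixed procedure, check that it is at least 90 to 95% phase bright, and store it in water at 4 °C as one aliquot per session. After letting it settle for a couple of weeks, we would measure the titre and D-value of the suspension exactly as you will receive it, then recheck at midterm.

A known batch also lets you drop the dilutions that never give countable plates. Your present design would take 2,880 plates for 80 pairs. I would keep six times and spread two dilutions singly, chosen for each time from our trial curve, which takes 960 plates, plus about 10% spare. Time points do more for a slope than duplicate plates do, and pooled class results provide the replication. If D is near 20 minutes, sampling every 12 minutes for an hour covers about three logs.

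At your end, temperature matters most, because a difference of about 3 °C can by itself double or halve D. Use lidded, stirred baths, check them all with the same thermometer, and keep the water above the sample level. Have students add 0.1 mL of spores to 9.9 mL of preheated diluent, take the zero sample straight after mixing, and put every sample into chilled diluent. Keep the agar and incubation time constant too, since heated spores form colonies late. A demonstrator's curve in each session will help separate equipment problems from student technique.

If you need to save more, groups of four would bring the total to 480 plates, with less practice for each student. Alternatively, spotting 10 µL drops of four dilutions on one plate per time also takes 480 and keeps the pairs, but trial it first because B. subtilis colonies merge easily.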